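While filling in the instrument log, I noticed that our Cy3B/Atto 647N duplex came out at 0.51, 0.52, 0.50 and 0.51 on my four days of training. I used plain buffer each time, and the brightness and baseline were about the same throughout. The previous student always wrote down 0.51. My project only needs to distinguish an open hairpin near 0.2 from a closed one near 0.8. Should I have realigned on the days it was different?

No, there was no reason to realign. Your readings average 0.51, matching the previous student's value, and a scatter of 0.01 either way is normal for a well-behaved instrument. The steady brightness and baseline support that. Your hairpin states are about 0.6 apart, so this variation cannot affect which one you assign.

Keep running the duplex at the start of each session with the same power, buffer and analysis settings, and log the value you actually get. As rough working limits:

- If it reads 0.48 to 0.54 with the usual brightness, go straight on to your samples.
- If it falls outside that range, repeat with a fresh dilution and check the correction factors before touching the optics.
- If the shift persists or brightness drops by more than about 20%, check the immersion, correction collar and laser power, and then the alignment.

Save one of this week's files as a reference for what a good day looks like, and go ahead with the hairpin.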